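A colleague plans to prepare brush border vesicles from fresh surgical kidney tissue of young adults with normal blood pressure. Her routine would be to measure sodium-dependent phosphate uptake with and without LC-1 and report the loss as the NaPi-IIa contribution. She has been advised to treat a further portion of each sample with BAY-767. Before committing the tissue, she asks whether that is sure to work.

Without the extra portion, she risks overstating NaPi-IIa, because LC-1 inhibits the whole SLC34 family. It blocks roughly 20–40 percentage points more sodium-dependent uptake than NaPi-IIa-selective BAY-767 in vesicles from frozen kidneys of infants and of late-middle-aged adults with hypertension. Her material lies outside those groups, but she should not count on the gap vanishing.

Yes, the addition will show whether the compounds disagree in her samples. It cannot promise an exact NaPi-IIa share or explain a disagreement, and the human estimates have never been set against an independent measurement.

She should test each inhibitor at 100 µM alongside vehicle, holding DMSO at 1%. Uptake should run for 10 seconds at 25°C and pH 7.4, with the 125 mM KCl value subtracted from the 125 mM NaCl value. The percentage of net vehicle uptake removed by LC-1 estimates total SLC34 activity. If BAY-767 keeps its selectivity at that concentration, the percentage it removes is a floor for NaPi-IIa. She should take the advice and publish both figures, even if they coincide.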